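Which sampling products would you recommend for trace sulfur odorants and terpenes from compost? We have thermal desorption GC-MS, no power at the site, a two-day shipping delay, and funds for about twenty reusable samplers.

I'd buy inert-coated stainless steel sorbent tubes packed for sulfur work, with Tenax TA in front of a stronger bed such as SulfiCarb. Markes is one supplier, but check that the tubes fit your desorber. Tenax catches the terpenes, the back bed holds lighter sulfides, and the coating limits losses on metal. Add brass storage caps with PTFE ferrules, and rent a battery pump or use a hand pump such as the Easy-VOC.

For the first trip, I'd work like this:

1. Allocate twelve conditioned tubes to samples, two to field blanks, two as breakthrough backups in series, and four to spikes. Send two spikes on the round trip and analyze two immediately to estimate shipping losses.

2. Sample at 50 to 100 mL/min, taking about 0.2 L and 1 L at each point, since terpenes can overload at the volume that sulfur compounds need. Include an upwind location.

3. Keep the tubes slightly warmer than the gas and avoid visible steam, because condensation ruins recovery.

4. Cap immediately and ship in an airtight container with cold packs. Analyze on arrival, letting the tubes reach room temperature before opening.

5. Dry purge, then desorb gently at first, finishing around 250 °C. Use a sulfur-compatible focusing trap, an inert flow path near 100 to 120 °C, and combined SIM and scan.

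This should work well for terpenes and dimethyl sulfide, disulfide and trisulfide. Hydrogen sulfide and methanethiol won't reliably survive two days, and methanethiol oxidation can inflate your disulfide result. Measure those two on site with Gastec or Dräger detector tubes. If they're below that range, rent silica-lined canisters from a lab with sulfur-selective detection, confirming its holding time for humid samples first.

For averages over several days, diffusion caps on Tenax tubes need no pump and suit terpenes, but miss the lightest sulfur compounds. I'd skip bags and PDMS-only samplers because of losses in transit.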